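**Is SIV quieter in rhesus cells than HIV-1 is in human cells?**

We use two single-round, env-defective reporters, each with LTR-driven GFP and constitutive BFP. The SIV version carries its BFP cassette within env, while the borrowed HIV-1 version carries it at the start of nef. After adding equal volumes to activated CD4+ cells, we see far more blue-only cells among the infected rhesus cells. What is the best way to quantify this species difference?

**Best answer**

Make the layouts equivalent first. SIV also splits tat and rev across two coding exons, and your cassette sits between them. In HIV-1, that arrangement can sharply reduce Tat and Rev, producing silence that you could mistake for a species effect.

Put the SIV cassette after both second exons, even though Nef is lost. Leave a separate inactivating deletion in env, and spare the splice sites, Rev response element, polypurine tract and 3′ LTR.

Equal volumes also won't give equal infection, and the silent share drops as infection climbs. Run dilution series, calculate the proportion of blue cells that are also green, and plot that against total percent blue. Use Deming regression over the shared range, as both measurements are noisy. Keep sampling past day five to catch late expression.

The HIV-1 evidence is itself mixed, and extending it to SIV is an inference. Check each reporter against its own parent by transfection and RT-qPCR for spliced tat/rev relative to gag, and see whether supplying the matching Tat restores GFP.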